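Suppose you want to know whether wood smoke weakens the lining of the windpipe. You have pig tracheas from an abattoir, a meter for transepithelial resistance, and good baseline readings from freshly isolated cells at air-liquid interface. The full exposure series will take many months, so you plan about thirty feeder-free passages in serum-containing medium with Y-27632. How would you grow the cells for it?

Most of us would use the ordinary incubator, since tracheas carry air and hypoxia can suppress cilia. But that argument concerns surface cells. Your flasks propagate basal cells, whose niche may contain less oxygen.

Pig cells from below the trachea show why this matters. After thirty passages in ambient oxygen, they divide normally and express the usual markers. Yet their layers almost always come off within about a fortnight at the interface, and you might blame the smoke. Low oxygen during differentiation comes too late.

So choose oxygen twice. Expand at two percent, starting at isolation, with ten micromolar Y-27632. Then differentiate at ambient oxygen with the inhibitor still there, because late cultures tend to develop holes without it.

The evidence is slim, the mechanism is unknown, and transfer to tracheal cells is plausible but untested. Split your isolate between two percent and ambient oxygen, and carry both to your working passage. Follow unexposed inserts for three weeks or more, checking attachment, resistance, cilia and mucins, before you generate any smoke.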